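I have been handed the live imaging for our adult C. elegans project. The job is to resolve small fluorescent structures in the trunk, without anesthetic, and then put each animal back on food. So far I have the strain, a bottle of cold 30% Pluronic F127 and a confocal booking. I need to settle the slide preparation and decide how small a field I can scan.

My field size depends on how far an adult travels during a stack. In gel alone, I should expect around 120 µm in five seconds. Estimating from burrowing time would mislead me, since net burrowing can be ten times slower than crawling.

I am tempted to squeeze lightly, but 40 µm spacers would still allow about 24 µm. For 1–2 µm, I need real friction, with the worm flattened to half its thickness or a little less. If mine measure 60–80 µm across, that means 30 µm beads.

I will mix those into the cold F127, apply it around worms in 10 µL of buffer and to the coverslip, and press to a single bead layer within two minutes. Once it sets, I will follow landmarks in several animals at my stack interval before cropping, because this has not worked equally well everywhere. A few microns of internal motion may still need registration.

Short sessions are well tolerated, so I will stop by ten minutes, release the worms with buffer, and check them against unmounted controls.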